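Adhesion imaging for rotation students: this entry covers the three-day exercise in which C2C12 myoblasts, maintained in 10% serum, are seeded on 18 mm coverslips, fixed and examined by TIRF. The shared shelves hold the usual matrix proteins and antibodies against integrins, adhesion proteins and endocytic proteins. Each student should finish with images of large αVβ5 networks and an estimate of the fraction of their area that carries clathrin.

1. Choose fibrillar collagen I, because networks appear within three days. Vitronectin, despite binding αVβ5, needs around ten.
2. Combine 400 µL rat-tail collagen (3–4 mg/mL), 50 µL 10× DMEM and 50 µL reconstitution buffer (260 mM sodium bicarbonate, 200 mM HEPES) on ice to delay gelling. Confirm a pH near 7.4.
3. Spin for 3 minutes at 9,000 g and 4 °C. Smear very thinly onto chilled coverslips, because TIRF illumination is shallow.
4. Allow 5 minutes on ice and 30 minutes at 37 °C in 5% CO₂ so that fibrils form.
5. Seed onto the wet coating with serum and fix at 48–72 hours.
6. Outline connected αV- and stonin1-positive regions lacking vinculin, which excludes focal adhesions.
7. Divide the clathrin-positive area within those outlines by their total area. Never draw outlines from clathrin, since most of the network has none.
8. Score the fraction of cells with networks daily on spare collagen and vitronectin coverslips, because evidence for the speed difference is only qualitative.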